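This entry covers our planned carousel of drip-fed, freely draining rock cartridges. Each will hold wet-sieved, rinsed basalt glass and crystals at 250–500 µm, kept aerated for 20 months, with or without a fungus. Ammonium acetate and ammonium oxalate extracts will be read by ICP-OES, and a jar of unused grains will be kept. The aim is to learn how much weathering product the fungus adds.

1. Extract triplicates with reagent blanks before leaching, after a few months and at harvest. Even rinsed basalt yields more at the start than after 20 months, so subtracting the jar's yield gives negative amounts of product.
2. Run replicated fungus-free cartridges for the same time. If yields fall, try fungal minus fungus-free yield first, since both share a leaching history. This gives only a relative effect.
3. Label the results acetate-extractable and oxalate-extractable pools, because both reagents also dissolve starting rock. Do not enter them as secondary mineral.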